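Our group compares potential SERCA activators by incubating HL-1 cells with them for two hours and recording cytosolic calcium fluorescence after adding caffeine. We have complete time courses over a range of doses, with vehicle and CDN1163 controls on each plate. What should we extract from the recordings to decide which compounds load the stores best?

These traces rise as caffeine empties the store and fall mainly through Na⁺/Ca²⁺ exchange. CDN1163 heightens the rise but, unlike cleaner activators, can slow the fall more than tenfold, possibly inflating its peak. Benchmarking against it could undersell good compounds.

Express each baseline-subtracted peak as a percentage of the same-plate vehicle mean. Also time every well's descent from peak to half-height, and rank only doses with near-vehicle decay. Doubling is a provisional cutoff. The slowing rests on limited evidence and its mechanism is unconfirmed, so check its extent in your controls.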